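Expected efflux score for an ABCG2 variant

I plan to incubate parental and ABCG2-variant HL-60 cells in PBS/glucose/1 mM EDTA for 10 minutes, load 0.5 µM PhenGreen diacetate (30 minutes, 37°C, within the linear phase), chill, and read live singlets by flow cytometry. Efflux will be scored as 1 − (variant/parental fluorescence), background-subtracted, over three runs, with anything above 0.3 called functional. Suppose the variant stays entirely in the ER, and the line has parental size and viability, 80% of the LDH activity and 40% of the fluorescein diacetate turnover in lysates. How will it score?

Your cytometer reports how much cleaved, unquenched PhenGreen each cell holds. That depends on entry of the diacetate, esterase cleavage, metal quenching and export, and your score credits any shortfall to export. An ABCG2 variant held entirely in the ER cannot pump across the plasma membrane, so its true efflux contribution should be about zero.

The main risk is slower dye production. In the linear phase, fluorescence reflects the rate at which product forms, and your variant line turns over a closely related ester at only 40% of the parental rate. Even normalised to LDH, that is 50%, so less cell material cannot explain it. With equal cell sizes, the per-cell deficit is what matters, and a drop of just over 30% would cross your threshold. Lysate turnover may not translate exactly, since the substrates differ and entry could be partly limiting, but cleavage would have to exert only weak control for this deficit to go unnoticed.

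Different intracellular metal levels could also alter quenching. However, both lines receive the same EDTA treatment, and nothing here suggests a difference comparable to the esterase deficit.

I would expect a score of roughly 1 − 0.4 = 0.6, so the variant will be wrongly called functional, reproducibly across your three runs. Compare each line with itself, with and without an ABCG2 inhibitor such as Ko143, and score 1 − (uninhibited/inhibited fluorescence), including wild-type ABCG2 as a positive control. Esterase activity then largely cancels, and this variant should stay dim with inhibitor and score near zero.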